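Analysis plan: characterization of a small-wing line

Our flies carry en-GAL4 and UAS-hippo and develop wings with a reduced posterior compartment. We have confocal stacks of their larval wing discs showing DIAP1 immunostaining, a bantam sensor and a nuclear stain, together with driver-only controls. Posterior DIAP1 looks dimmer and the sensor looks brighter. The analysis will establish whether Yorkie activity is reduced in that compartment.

The standard approach treats DIAP1 and bantam as measures of Yorkie output, and its weakness is that both can fall for another reason. This happens under TOR hyperactivation, as with Rheb expression, where they decline together without a detectable change in Yorkie-driven transcription. Such an experiment needs transcriptional reporters and, if results conflict, enhancer occupancy.

Our transgene, however, encodes Hippo itself, which activates Warts and thereby inhibits Yorkie. We have not manipulated insulin or TOR signaling. DIAP1 and bantam remain useful readouts for a direct change to the Hippo pathway, so we will use the standard analysis.

For each disc, we will measure background-subtracted intensity in matched anterior and posterior pouch regions, excluding fragmented nuclei and extruded cells. We will divide posterior by anterior intensity for each marker and compare these ratios with driver-only controls, treating each disc as one observation. Because bantam represses its sensor, greater brightness means less bantam activity. A lower DIAP1 ratio together with a higher sensor ratio will be reported as reduced Yorkie activity.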